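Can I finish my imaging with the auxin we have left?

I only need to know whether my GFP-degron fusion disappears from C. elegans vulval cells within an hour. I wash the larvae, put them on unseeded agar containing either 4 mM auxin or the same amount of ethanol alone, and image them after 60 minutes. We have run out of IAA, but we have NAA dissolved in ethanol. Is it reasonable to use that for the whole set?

Rejecting your NAA over food supply would mean fixing a problem you don't have. When bacteria grow on plates with roughly 4 mM auxin, either IAA or NAA from ethanol can give poorer lawns than potassium NAA from water, so treated worms may eat less. Your agar is unseeded, and both groups spend the same hour without food. You are also measuring the protein directly. Go ahead with NAA and your matched ethanol control. Divide background-subtracted fluorescence in the vulval cells by the control mean, and report which auxin you used.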